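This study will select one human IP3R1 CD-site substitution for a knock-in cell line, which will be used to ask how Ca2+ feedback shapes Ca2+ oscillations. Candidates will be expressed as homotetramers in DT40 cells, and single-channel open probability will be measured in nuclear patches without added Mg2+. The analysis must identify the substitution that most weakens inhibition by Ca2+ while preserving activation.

Selection will rest on recordings at 100 µM Na-ATP and 1 µM IP3, with measured free Ca2+ running from activating concentrations to well past 10 µM. Recordings at 5 mM Na-ATP will be analyzed separately as a secondary condition. That level can make defective CD-site mutants resemble wild type, even with tenfold more IP3, so ranking on it could discard the best candidate. Among substitutions with normal activation and peak, we will advance the one that most exceeds wild type on the descending limb at 100 µM ATP.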